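A hasty reader, seeing a Chinese pig's Staphylococcus aureus CC398 typed as "human", would infer that a person had infected the pig. Yet the typing markers recognise only the livestock lineage common in Europe and North America. China has another, which lacks them and is labelled human by default.

An unstained region of a hybrid fruit fly ovary invites a similar mistake. The usual germ cell antibody binds only one parent species' marker protein, and early cells may show only the other's. In each case, a negative excludes just the variety that the test knows.

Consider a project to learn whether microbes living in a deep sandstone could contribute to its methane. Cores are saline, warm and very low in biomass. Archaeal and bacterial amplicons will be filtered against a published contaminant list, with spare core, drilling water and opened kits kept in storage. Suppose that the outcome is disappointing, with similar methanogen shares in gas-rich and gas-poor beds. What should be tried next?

Here "unlisted" is being read as "resident", just as "unstained" was read as "empty". The lists derive chiefly from bacterial surveys, and the variety that they miss is archaeal. Methanogens can occur in extraction blanks, so an even distribution might reflect handling and exaggerate their range. It might also be real, and deeper sequencing would not distinguish the two.

Neither survival through the filter nor the presence of methane proves residence. That requires controls sequenced with primers that detect archaea. Re-extract the spare core beside blanks from the original kit lots, the drilling water and no-template controls, using both primer sets, and compare unfiltered exact variants. Stored materials are only a partial substitute for controls taken at the time, so where introduction cannot be excluded, report the methanogens' origin as unresolved.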